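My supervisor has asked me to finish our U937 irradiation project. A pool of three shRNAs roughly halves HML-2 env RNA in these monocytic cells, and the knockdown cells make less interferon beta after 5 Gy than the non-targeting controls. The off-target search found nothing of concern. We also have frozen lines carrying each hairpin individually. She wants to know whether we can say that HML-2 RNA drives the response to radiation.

I should measure other endogenous retrovirus families before making that claim. The search only addresses sequence matches. Losing HML-2 might weaken interferon or NF-κB signaling enough to quiet other retroviral promoters, so HML-2 could start the effect while supplying little of the active RNA. Support for this is thin, and our cells may behave differently.

I want about five expressed families, regardless of relatedness. Lacking expression data, I will begin with HERV9NC, HERV4 and HERVK3, then add two that I can detect. After aligning and clustering their copies, I will place primers in conserved stretches and check that they miss HML-2.

I will thaw the individual lines and run this panel beside env at 0 and 5 Gy, with no-reverse-transcriptase wells. Remaining expression is 2^(−ΔΔCt), normalized to reference genes and dose-matched non-targeting cells. Only a confidence interval excluding a meaningful loss earns the word "spared."

If the panel drops, I will tell her that targeting HML-2 reduced several families and dampened the response. Agreement among hairpins would argue against off-target silencing but leave feedback open.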